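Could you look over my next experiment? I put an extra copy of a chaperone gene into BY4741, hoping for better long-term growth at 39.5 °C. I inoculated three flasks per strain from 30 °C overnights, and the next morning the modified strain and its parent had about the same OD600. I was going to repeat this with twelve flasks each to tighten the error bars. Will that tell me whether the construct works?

Spend the effort on more days. The strains can look alike for a day or two after warming even when one does better later, so extra first-day flasks could simply give you a more precise tie.

1. Raise five separate colonies per strain in YPD at 30 °C, and never pool them.
2. Start 20 mL cultures at OD600 0.1 and 200 rpm. Hold 39.5 °C within half a degree, provided the parent struggles but still grows there.
3. Read each culture after 24 hours and dilute it back to 0.1 in fresh YPD. The inoculum in mL is 2 divided by the reading.
4. Complete seven passages, however dull the early ones look. Little is known about how the delay varies between constructs, so plot every passage and add more if either strain hasn't levelled off.
5. Decide now to use each lineage's mean over the final three passages, and compare strains by a two-sided Welch's t-test.

Trust a lead that holds across days and lineages. A matching series at 30 °C will show whether it is specific to heat.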